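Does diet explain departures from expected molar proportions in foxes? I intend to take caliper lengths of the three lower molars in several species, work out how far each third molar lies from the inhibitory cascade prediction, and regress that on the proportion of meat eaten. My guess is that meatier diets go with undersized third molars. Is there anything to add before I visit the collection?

Add the maximum width of each crown, because "undersized" may depend on what you measure. The cotton mouse's third molar is about a tenth longer than the cascade predicts, yet its length-times-width area is a little under a tenth too small. That has not been demonstrated in foxes, but it is a good reason to look, since the sign of the departure is part of your hypothesis.

Use complete rows, and label the teeth M1 to M3 from the front. For each animal, calculate D = (M3 − 2 × M2 + M1)/M1 once from lengths and once from areas. Positive D means the third molar exceeds its prediction. Keep exactly the same animals in both sets, so that a disagreement cannot come from different samples.

Give each species' direction under each measure, then fit your diet model to each version of D, allowing for relatedness among species. Neither version has an established claim to represent development better, so don't select whichever fits diet more closely. Take six measurements per jaw and present both regressions.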